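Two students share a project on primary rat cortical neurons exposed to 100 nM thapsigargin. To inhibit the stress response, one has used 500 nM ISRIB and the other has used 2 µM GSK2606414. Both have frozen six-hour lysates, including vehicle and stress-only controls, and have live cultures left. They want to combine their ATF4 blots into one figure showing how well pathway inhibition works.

Question 1. Can the drugs be pooled as one treatment?

No. GSK2606414 inhibits PERK and should remove most ATF4, whereas ISRIB may leave a nearly full band. Both can nevertheless restore part of neuronal protein synthesis. Ranking them by ATF4 would make ISRIB look ineffective.

Question 2. What would reveal whether ISRIB worked?

The students should treat for five hours, supply 50 µM homopropargylglycine in methionine-free medium for half an hour, and quantify the click signal neuron by neuron, including cycloheximide-treated controls. They should then compute (stressed − drug-treated stressed)/(stressed − vehicle) for synthesis and for ATF4. A clearly positive value for synthesis beside a near-zero value for ATF4 indicates selective activity.

Question 3. Can they assume that their cultures behave this way?

They cannot, because the pattern has little replication and is not seen consistently across laboratories. They should run all four conditions together, include HEK293 cells, and co-stain ATF4 with MAP2. If it holds, ISRIB will suppress ATF4 in HEK293 and MAP2-negative cells while only slightly dimming neuronal nuclei.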